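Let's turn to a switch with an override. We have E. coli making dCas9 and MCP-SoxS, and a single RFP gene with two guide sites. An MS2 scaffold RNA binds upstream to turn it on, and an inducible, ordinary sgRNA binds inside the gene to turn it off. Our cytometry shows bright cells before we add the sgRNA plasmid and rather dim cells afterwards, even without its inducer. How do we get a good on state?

Rebuild the off guide on the same MS2 scaffold as the on guide. Plain sgRNA seems to grab dCas9 more effectively, so even a trickle from a leaky promoter can displace your activator and repress the gene. Won't the new guide recruit SoxS? It will, but downstream of the promoter it still represses. Keep leak low, and confirm that the override works. Not every lab sees this competition, so test it yourselves by inducing a guide with no binding site. Activation should hold steady, and if it drops, express less of that guide.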